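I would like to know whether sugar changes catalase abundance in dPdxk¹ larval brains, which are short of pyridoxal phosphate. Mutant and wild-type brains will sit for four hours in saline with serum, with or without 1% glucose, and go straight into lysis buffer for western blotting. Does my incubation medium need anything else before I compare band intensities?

Your medium can stay as it is. These mutant brains need extra attention when colchicine is used to collect metaphases, because in glucose about two fifths of their mitotic cells keep spindles. That work calls for tubulin staining and, if spindles survive, tyrosine.

Your brains go directly into lysis buffer, with no mitotic arrest, so colchicine resistance cannot affect the bands, whatever causes it. Handle all groups alike, use independent pools of brains, and keep the signal within the linear range. Normalize catalase to total protein and compare as usual.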